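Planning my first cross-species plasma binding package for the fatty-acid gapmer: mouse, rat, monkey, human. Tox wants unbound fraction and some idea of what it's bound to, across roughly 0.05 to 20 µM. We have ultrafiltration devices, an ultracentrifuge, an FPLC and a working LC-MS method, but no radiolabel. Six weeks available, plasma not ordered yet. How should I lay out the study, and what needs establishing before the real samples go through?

I'd use ultrafiltration for unbound fraction and FPLC size exclusion for binding partners, both read by LC-MS. Check sensitivity first: 99.9% binding at 0.05 µM leaves just 50 pM to measure.

1. Order plasma today, especially monkey. About 20 mL per species of pooled K2EDTA plasma should cover development and repeats. Match the tox strains and avoid heparin, which competes with oligos for proteins. Order the purified proteins for step 5 too.

2. In weeks 1 and 2, establish your quantitation limit in ultrafiltrate and test the filters with drug in that matrix at low and high concentrations. Compare 30 and 50 kDa membranes, with and without Tween pretreatment, and rinse well. Aim for at least 70 to 80% recovery with negligible albumin leakage, because adsorption or sieving looks like binding.

3. In week 3, confirm two-hour stability at 37 °C in each plasma, including the lipid linker. Compare 30 and 60 minutes for equilibration, hold pH at 7.4, and check FPLC recovery.

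4. In week 4, run 0.05, 0.2, 1, 5 and 20 µM in triplicate, with species side by side. Spin at about 1,500 g and 37 °C, collecting no more than 20% of the volume into low-binding tubes. Measure total plasma concentration too, and include the unconjugated gapmer if available.

5. In week 5, fractionate 100 µL of plasma spiked at 1 and 20 µM on Superose 6 in PBS. Locate lipoproteins by cholesterol and albumin with a standard, and run drug alone. Complexes dissociate on the column, so report this as relative distribution. Call the 60 to 80 kDa peak "albumin-sized" unless depletion and add-back identify it, because a phosphorothioate backbone also binds similarly sized proteins such as histidine-rich glycoprotein (HRG). Measure binding to purified human albumin, HRG, transferrin, HDL and LDL, and rank them roughly by plasma concentration divided by Kd. Scarce, tight binders matter most at your low end and may saturate higher up.

6. Keep week 6 for repeats and reporting.

If sensitivity falls short, use a hybridization assay or report an upper limit, agreeing that with tox now. If filter recovery fails, try ultracentrifugation with a protein-free control, since free oligo also sediments and floating lipoproteins can contaminate the sample. Standard equilibrium dialysis is a poor fallback because oligos cross the membrane badly.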